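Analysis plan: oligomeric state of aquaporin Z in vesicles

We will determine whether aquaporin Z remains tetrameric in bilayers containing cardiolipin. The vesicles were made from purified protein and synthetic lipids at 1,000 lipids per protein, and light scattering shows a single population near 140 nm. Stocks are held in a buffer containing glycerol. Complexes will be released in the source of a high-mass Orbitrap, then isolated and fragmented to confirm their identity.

Samples will follow the standard proteoliposome procedure. We will exchange them into ammonium acetate, removing the glycerol, and add 0.1% 3-nitrobenzyl alcohol before spraying. Supercharger strength should reflect how much lipid must be dispersed. Mild supercharging with 5% glycerol is useful for cell-derived vesicles, which have only about 30–50 lipids per protein and tend to aggregate during long acquisitions. At 1,000 lipids per protein, our vesicles lack that crowding and are the material the stronger agent suits. We will assign oligomeric state from the intact mass and verify it by subunit ejection.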